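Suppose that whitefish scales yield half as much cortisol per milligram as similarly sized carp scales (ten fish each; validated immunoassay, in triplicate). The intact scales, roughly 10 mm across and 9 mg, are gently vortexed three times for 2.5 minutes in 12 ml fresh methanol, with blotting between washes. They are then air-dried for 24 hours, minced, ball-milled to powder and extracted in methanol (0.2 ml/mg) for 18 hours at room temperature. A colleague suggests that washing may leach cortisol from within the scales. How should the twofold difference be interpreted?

If the twofold difference were false despite a sound immunoassay, the error would have to arise upstream, because the assay cannot see cortisol discarded in a wash or left in the powder.

Leaching is physically reasonable, since the wash and extraction use the same solvent. The conditions differ greatly, however. Washing exposes intact scales for 7.5 minutes, whereas extraction exposes fine powder for 18 hours, 144 times longer. A 9 mg scale of this diameter is roughly 0.1 mm thick. If milling shortens the diffusion path about fivefold, it speeds release about 25-fold, giving extraction a rough advantage of several thousandfold. That does not prove the washes remove nothing, but brief contact with mineralised collagen, which methanol dehydrates, should mainly strip mucus and superficial hormone.

More importantly, equal fractional losses leave the ratio unchanged. To create a twofold gap from equal starting concentrations, whitefish would have to lose 50% if carp lost nothing, or 60% if carp lost 20%. Because early diffusive loss grows with the square root of diffusivity, the latter case requires roughly ninefold faster diffusion in whitefish. Scale structure does vary between species, but that is a large demand for scales of similar diameter, mass and basic composition. Unequal extraction is less likely still, as milling and overnight soaking remove most structural barriers.

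The difference is therefore best read as real: these whitefish scales contain about half as much cortisol per milligram as the carp scales. Washing may lower both absolute values somewhat, but is unlikely to explain the ratio. The result does not by itself show that whitefish were less stressed, since species differ in baseline secretion and deposition.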